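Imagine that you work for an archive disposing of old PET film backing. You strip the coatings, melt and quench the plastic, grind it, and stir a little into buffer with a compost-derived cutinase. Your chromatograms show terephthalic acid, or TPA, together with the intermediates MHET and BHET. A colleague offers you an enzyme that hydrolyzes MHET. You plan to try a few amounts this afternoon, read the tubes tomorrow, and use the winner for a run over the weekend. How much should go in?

Tomorrow's winner may lose by Sunday, because two effects run on different clocks. The added enzyme can get in the cutinase's way from the outset, even when you add very little. Its benefit has to wait until there would be enough MHET to inhibit the reaction. So at 24 hours, more enzyme may mean purer product but less plastic digested. Only around 48 hours might a middle dose pull ahead.

Here is what you do. Keep the cutinase and plastic at their working loadings. For every six cutinase molecules, add zero, one, two, three or six of the second enzyme. Sample every twelve hours for two days, and onward to your harvest if that is later.

Now total the moles of all three products, multiply by 192.2 grams per mole, and divide by the PET mass you started with. That is conversion. Divide it by the cutinase-only conversion at that same hour. Below one, your addition is costing you.

Pick the dose that wins at harvest. Laboratories disagree about how general this behavior is, so run a second series before trusting it.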